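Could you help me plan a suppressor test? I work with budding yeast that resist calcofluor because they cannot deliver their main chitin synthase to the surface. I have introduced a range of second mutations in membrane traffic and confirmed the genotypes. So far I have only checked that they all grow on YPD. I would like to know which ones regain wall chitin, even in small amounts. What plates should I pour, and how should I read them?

Pour synthetic complete plates buffered to pH 7.0 with about 50 µg/mL calcofluor. On YPD, that dose can leave a partial suppressor looking fully resistant. Doubling it is a poor remedy, because some trafficking mutants then stop growing without having gained chitin. Synthetic medium reportedly increases chitin production, which may be why it exposes weaker effects.

1. For one liter, make up 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar to 900 mL. Sterilize and cool, then add 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, which keeps the dye from precipitating. Add Fluorescent Brightener 28 to 50 µg/mL. Prepare matching plates without it.

2. Run a small pilot with wild type, chs6Δ, chs6Δ apl2Δ (strong restoration), chs6Δ apl6Δ (weak restoration) and chs6Δ apl1Δ (nonspecific sensitivity). Take the lowest dose that distinguishes the weak positive from chs6Δ and spares the nonspecific control. This matters because the method rests on limited evidence from one background.

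3. Spot tenfold dilutions of your mutants beside those controls and your resistant parent. Grow at 30°C and score on days two and three. An optional YPD plate at 50 µg/mL helps pick out the strong suppressors.

4. Keep every strain that repeatedly shows more dye-dependent inhibition than its parent, even if only on synthetic medium.

5. Measure chitin in candidates and doubtful negatives. Extract 35–50 mg of cells in 6% KOH at 95°C for 90 minutes, wash the pellet, and digest with chitinase at pH 6.0 and 37°C for 18 hours. Assay N-acetylglucosamine with borate and dimethylaminobenzaldehyde at 570 nm against 0–2 mM standards. Multiply mM by digest volume in µL and divide by cell mass in mg to get nmol/mg.

6. Normalize to wild type and compare with the parent across independent experiments. Claim restoration only where chitin rises, and use fractionation to test whether the synthase reaches the surface.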